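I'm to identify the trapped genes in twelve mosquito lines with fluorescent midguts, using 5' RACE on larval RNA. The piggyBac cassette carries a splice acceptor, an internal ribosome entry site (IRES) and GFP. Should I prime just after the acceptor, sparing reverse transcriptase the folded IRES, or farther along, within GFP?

Either way, a few short sites must stand for every processed form of the message. Any form lacking them gets scored as nothing. Listeria typing has this trouble: members of one clone can lack the lineage marker, so a PCR screen discards true matches.

My vulnerable marker is the stretch before GFP. Splicing can skip the designed acceptor for a cryptic one just ahead of the reporter, removing the IRES while the larvae still glow. That's known from only one mosquito construct, but here it would give blanks, or rare isoforms that flatter the design.

So I'll prime within GFP: reverse transcription 200–300 bases from the start codon, outer PCR at 120–180, inner at 50–100. I'll sequence even unexpectedly short products and read the real junction from them.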